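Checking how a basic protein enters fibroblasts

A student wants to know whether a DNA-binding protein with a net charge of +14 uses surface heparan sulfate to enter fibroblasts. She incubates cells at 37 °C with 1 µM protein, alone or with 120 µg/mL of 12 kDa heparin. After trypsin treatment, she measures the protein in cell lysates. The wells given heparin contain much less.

The heparin amounts to 120/12 = 10 µM, or ten chains per protein. When protein instead outnumbers the binding sites on long chains, heparin can raise uptake severalfold, probably through endocytosis of aggregates. That boost disappears with cold, short fragments or excess heparin, and because low doses sometimes inhibit too, they require a dose series. Here each chain holds roughly four proteins, so sites are in about fortyfold excess. The student should read the decrease as ordinary competition and report it as consistent with entry through heparan sulfate.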